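A substance can be consumed while an experiment waits, leaving less than was added. Medicago roots exposed to the chitin fragment CO8 cut it into weaker pieces within minutes. The roots consequently seem less sensitive than they are, because the nominal dose outlives the real one.

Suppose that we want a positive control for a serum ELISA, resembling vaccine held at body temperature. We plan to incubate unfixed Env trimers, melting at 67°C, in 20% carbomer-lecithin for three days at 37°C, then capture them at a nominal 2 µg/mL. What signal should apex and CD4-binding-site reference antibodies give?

The nominal trimer concentration, like the CO8 dose, describes only the beginning. If recognisable antigen decays, sound antibodies will look weak and a working ELISA may be rejected. The analogy supplies neither a rate nor an inhibitor, since the mechanism of Env loss is unknown.

For this formulation, expect background with both antibodies. Even thermostable trimers can lose all detectable binding by day three, and the two sites disappear together instead of changing through gradual opening. Make the positive control from untreated trimer. If it must be warmed with adjuvant, use saponin complexes, which retain about half the binding at a week, and check both antibodies against untreated protein within the assay's linear range.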